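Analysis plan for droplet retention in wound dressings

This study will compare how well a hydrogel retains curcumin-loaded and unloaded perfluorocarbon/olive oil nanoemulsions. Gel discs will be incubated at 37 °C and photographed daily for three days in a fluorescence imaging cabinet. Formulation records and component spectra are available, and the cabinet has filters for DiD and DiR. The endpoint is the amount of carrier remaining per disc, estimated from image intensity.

Intensity will be converted to carrier amount only after the relative brightness of the formulations is known. Filters that exclude curcumin cannot prevent it from affecting a dye in the same droplet. We expect curcumin to dim DiD, which would mimic poor retention, and to leave the closely related DiR essentially unchanged. DiR is therefore the first candidate, although the supporting evidence is narrow.

1. Each dye will be formulated with and without curcumin in independent batches, holding dye concentration, oil, cosolvent and processing constant. Oil content alone can alter DiD brightness.

2. Resuspended samples will be imaged in triplicate, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Exposure, gain, volume and geometry will be fixed for each dye, with no saturated pixels. Filters will suit 644/665 nm for DiD and 750/780 nm for DiR.

3. Equal image regions will supply R = (loaded − blank)/(unloaded − blank) at every dilution. This ratio governs the choice. Linearity will not count as evidence of compatibility, since diluted droplets still hold drug and dye together.

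4. A dye will qualify for a common calibration if R agrees with 1 within between-batch variation. Failing that, each formulation will have its own calibration. We will confirm the ratio in freshly cast discs.

5. Aliquots will spend 72 hours at 37 °C and be imaged on the same day as refrigerated aliquots. Percent loss will be 100 × (1 − warmed/refrigerated). Either dye can fade with warming, and that loss must be distinguished from release.

6. Settling will be assessed from top-layer droplet size and fluorine NMR signal before and after resuspension. Any association with fading will be reported without assigning a cause.

A change in composition will trigger a new paired comparison before further discs are analysed.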